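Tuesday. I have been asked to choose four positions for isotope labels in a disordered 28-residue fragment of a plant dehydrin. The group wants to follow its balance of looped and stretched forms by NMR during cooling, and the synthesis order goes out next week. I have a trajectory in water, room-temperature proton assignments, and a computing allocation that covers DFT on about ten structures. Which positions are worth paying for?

A shift calculated from one snapshot reflects both the peptide's shape and wherever the nearby waters happened to be. The experiment averages over those water positions, but my five frames per form cannot. My instinct is to keep the hydration shell for realism, yet its scatter could bury most of the useful label sites. I need continuum solvent alone. It will put the amide protons too low, but an error common to both forms drops out when I subtract.

I will take a representative frame of each form and its four nearest matches, within about 2 Å RMSD. I will relax each with PM7 inside a frozen first water shell to hold its shape, then strip out the waters.

UCBShift-X, SPARTA+ and PPM come first, since they cost almost nothing and may well discriminate better than DFT. For fuller coverage, I will calculate GIAO shieldings with ωB97X-D3/cc-pVDZ in COSMO at ε = 78.4. If the chain is too large, each residue gets a capped fragment containing all residues within 4 Å. The conversion is δ = σ(reference) − σ + δ(reference).

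Next I need S = |mean_A − mean_B| / √[(s_A² + s_B²)/2], with s the standard deviation within a form. My cutoff is 3.29, as three standard errors would be too lenient. I cannot guess winners from atom type, so everything gets scored, and I expect three quarters or more to fail. Looking at numerator and denominator separately will tell me why.

The labels should go where several methods agree. I will be wary of amides that trade water for an internal hydrogen bond, because their offset may differ between forms. Our measured shifts are ensemble averages, so they can only reveal systematic offsets.

The support for this approach is narrow, other labs' experience is mixed, and cleaner separation does not prove accuracy. Before ordering, I should rerun a few fragments with waters and see whether the spread really grows.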